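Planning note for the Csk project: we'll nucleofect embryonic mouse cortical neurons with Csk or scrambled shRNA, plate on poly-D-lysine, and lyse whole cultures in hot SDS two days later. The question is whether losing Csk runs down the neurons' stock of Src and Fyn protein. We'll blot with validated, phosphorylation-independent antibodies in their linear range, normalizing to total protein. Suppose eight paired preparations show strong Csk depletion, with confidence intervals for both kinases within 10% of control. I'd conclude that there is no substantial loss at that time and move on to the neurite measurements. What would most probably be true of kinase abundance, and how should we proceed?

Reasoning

What would I expect before seeing any blots? Csk restrains Src and Fyn by phosphorylating their tails. Without it they become more active, and active Src family kinases are more readily ubiquitinated and degraded. So a fall in protein is a reasonable prediction. But the supposed result shows no such fall. Could a real loss be hiding behind it?

Could untransfected cells be masking it? Nucleofection reaches only part of a culture, so that is my first worry. Yet Csk is strongly depleted in these same lysates. Most of the material that contained Csk must therefore come from affected cells. Embryonic cortical cultures also contain few glia at two days. I see little room for dilution.

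Could the measurement mislead me? Activated kinases can move into fractions that mild detergents leave behind, but hot SDS on whole cultures recovers those pools. An antibody that prefers the dephosphorylated tail could disguise a loss, but these antibodies ignore phosphorylation. Linear detection rules out saturated bands. Total protein normalization avoids a shifting housekeeping reference.

Is stable abundance biologically believable, then? I think so. The shRNA needs time to clear existing Csk, so the kinases may have spent only part of the two days released from it. Synthesis could also keep pace with faster turnover. A later decline remains possible, but the claim covers only this time point. And eight pairs with intervals inside 10% positively exclude a large loss, which says more than a nonsignificant test would.

Given those data, I am fairly confident that total Src and Fyn remain within about 10% of control at two days, although their activity may well be higher. I would accept the conclusion as worded and go ahead with the neurite measurements.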